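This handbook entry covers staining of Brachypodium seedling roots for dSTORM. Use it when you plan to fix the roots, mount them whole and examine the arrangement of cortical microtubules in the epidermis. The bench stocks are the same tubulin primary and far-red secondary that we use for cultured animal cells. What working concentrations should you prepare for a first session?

These roots are mounted whole. In whole Arabidopsis roots, excess fluorescent secondary increases background and worsens localization, and informal bench experience is that 1-10 µg/mL can leave no clear filaments. Assume the same for Brachypodium, where these amounts are starting values.

1. Use 1.0 µg/mL primary and about 0.04 µg/mL secondary, to keep background low.
2. Stain matched roots with 0.1 µg/mL and our usual secondary concentration, because labs' results differ.
3. Expect dilution to improve precision, and adopt the most precise condition with continuous filaments, since gaps lose structure.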